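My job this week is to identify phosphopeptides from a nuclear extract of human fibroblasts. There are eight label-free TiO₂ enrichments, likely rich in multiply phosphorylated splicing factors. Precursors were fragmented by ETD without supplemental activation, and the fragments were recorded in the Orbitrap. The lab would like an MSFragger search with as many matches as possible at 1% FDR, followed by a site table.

Will the fragments still carry their phosphates? In HCD at around NCE 35 they mostly would not, and I would get more matches by replacing variable phosphorylation with labile mass offsets. These files are ETD, though, which cleaves the backbone while largely leaving phosphate attached. The intact-phosphate fragments that an ordinary search predicts should really be there.

I'll therefore proceed normally, with c and z ions and variable 79.96633 on S, T and Y, allowing three per peptide. Then I'll filter to 1% FDR and localize the sites.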